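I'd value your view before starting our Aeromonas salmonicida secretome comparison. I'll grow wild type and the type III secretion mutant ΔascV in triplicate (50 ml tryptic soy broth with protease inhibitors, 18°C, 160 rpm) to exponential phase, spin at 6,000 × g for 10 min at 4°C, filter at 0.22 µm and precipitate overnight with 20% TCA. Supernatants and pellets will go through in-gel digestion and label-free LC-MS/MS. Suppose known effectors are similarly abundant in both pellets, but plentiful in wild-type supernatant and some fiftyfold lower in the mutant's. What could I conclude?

I start from what the mass spectrometer responds to, which is peptides from any protein in the filtrate, however it got there. So I wonder whether burst cells could be supplying the effectors. If there were no type III secretion at all, both strains would leak from similar internal pools, and I would expect similar supernatant levels. To produce your result, the wild type would have to lyse about fifty times more than the mutant. That is implausible for closely matched exponential cultures harvested by a gentle, cold spin, and it would be obvious in your data, because EF-Tu, GroEL and ribosomal proteins would rise by a similar factor. Lysis shared by both strains would actually shrink the contrast.

Next I ask what could hide effectors in the mutant. Reduced synthesis, or loss of the plasmid carrying the secretion genes and several effectors, would do it, but the similar pellet levels argue against both, and 18°C favours plasmid retention. Poor precipitation or extra proteolysis would have to remove 98% of the signal consistently from mutant samples. With identical handling and protease inhibitors I think that unlikely, and comparable recovery of proteins exported by other routes would confirm it.

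I would therefore conclude that both strains make these effectors and that their efficient release requires AscV, which is good evidence of type III secretion under your culture conditions. Other proteins showing the same pattern become candidate substrates, although some could be indirectly affected, and complementing ascV would formally tie the defect to that gene. I would treat fiftyfold as approximate, since the mutant values may be near the detection limit. I would not read the remaining 2% or so as an alternative export route, because slight lysis could account for it, and the experiment does not itself show delivery into host cells.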